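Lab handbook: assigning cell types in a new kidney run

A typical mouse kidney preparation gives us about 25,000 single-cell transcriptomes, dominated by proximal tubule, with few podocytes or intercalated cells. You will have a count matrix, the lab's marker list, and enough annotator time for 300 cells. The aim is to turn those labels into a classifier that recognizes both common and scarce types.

1. Filter doublets before selecting anything. The advice below assumes clean data and dependable labels.
2. Label about 20 seed cells, visiting each expected type in turn and taking its best remaining cell by mean marker expression. A random start would be mostly proximal tubule.
3. Build a random forest on about 20 principal components, because it usually nominates more useful cells than logistic regression.
4. Score unlabeled cells with H = −Σ p log₂ p over their class probabilities. Label the ten with the greatest H, rebuild, and repeat to 300. **Always take the top of the ranking.** Settling near the 75th percentile to avoid artifacts is likely to leave you worse off than picking at random.
5. Examine each nominated cell and replace suspicious ones with the next in line. This removes artifacts without sacrificing difficult, genuine cells.
6. Log the types selected, because a missing type can hide behind confident predictions of a similar one.
7. Test any gentler cutoff on an annotated run first, since no strategy wins everywhere. Compare it with top-ranked and random selection, using matched budgets, about ten splits, and held-out balanced accuracy.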